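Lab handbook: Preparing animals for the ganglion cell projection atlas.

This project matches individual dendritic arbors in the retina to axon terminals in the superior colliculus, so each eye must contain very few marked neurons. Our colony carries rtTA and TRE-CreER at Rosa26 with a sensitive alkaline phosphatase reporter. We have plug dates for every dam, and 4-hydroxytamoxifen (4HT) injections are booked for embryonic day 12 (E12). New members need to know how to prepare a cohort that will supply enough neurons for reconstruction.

1. Begin doxycycline at E2–E4. After about E5, the idle Tet promoter largely stops responding, probably through silencing, leaving little to reconstruct. Starting at conception weakens timing control.
2. Pilot 1 mg/mL in water through E13, so CreER is present for the injection.
3. Titrate 4HT only with that schedule fixed, because larger doses cannot replace missing CreER.
4. Include doxycycline-only litters to detect untimed labeling.
5. Confirm sparse labeling before sectioning brains, since the window is approximate. If eyes are blank, check the doxycycline start date first.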